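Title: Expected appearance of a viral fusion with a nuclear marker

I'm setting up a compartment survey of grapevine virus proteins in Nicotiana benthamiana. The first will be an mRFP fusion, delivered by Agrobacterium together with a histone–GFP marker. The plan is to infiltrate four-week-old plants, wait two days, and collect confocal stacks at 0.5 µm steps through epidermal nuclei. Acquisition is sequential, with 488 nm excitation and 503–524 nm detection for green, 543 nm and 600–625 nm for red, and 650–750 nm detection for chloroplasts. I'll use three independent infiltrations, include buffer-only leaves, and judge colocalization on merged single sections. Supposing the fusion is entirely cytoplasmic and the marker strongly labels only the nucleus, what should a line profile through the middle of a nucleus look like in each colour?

Over the two days after infiltration, an epidermal cell receives the T-DNAs, makes both proteins and allows their fluorophores to mature. Histone–GFP is imported and incorporated into chromatin, while the fusion, by assumption, stays outside. The large vacuole confines the cytoplasm to a peripheral layer, some strands and a thin sleeve around the nucleus. Cutting and mounting the leaf causes some stress, but a freshly mounted, undamaged cell keeps its nuclear envelope intact over the minutes needed for a stack, so this arrangement should persist during measurement.

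The strong green marker could in principle appear in the red channel and imitate nuclear entry. That would require GFP both to be excited at 543 nm and to emit appreciably at 600–625 nm. Its absorption at 543 nm is negligible, only a small emission tail reaches that window, and sequential acquisition keeps the 488 nm laser off while red is recorded. Conversely, mRFP emits essentially nothing at 503–524 nm. Bleed-through should therefore be far too small to produce a convincing nuclear signal.

Red light from cytoplasm above and below the nucleus could also blur into the section. With a high-aperture objective and a pinhole near one Airy unit, the section is roughly 1 µm thick, against a nucleus several micrometres deep. Steps of 0.5 µm will therefore include a central plane with little such contribution, although grazing sections may look mixed.

Through the middle of the nucleus, green should rise steeply to a broad, somewhat uneven plateau, often dipping at the nucleolus, and fall at the far edge. Red should peak just outside each green edge and drop to near background between them. The red peaks may be unequal, or one may be faint where the cytoplasm is very thin. The merged section should show a green nucleus with a red rim, with at most a narrow overlap at the boundary from optical blur.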